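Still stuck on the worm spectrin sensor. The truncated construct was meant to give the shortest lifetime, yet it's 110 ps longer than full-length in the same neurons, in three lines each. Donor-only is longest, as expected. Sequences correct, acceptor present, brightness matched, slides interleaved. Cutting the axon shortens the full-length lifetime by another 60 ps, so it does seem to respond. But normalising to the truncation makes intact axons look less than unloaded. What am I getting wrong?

You're probably wrong only in assuming that the truncation equals full-length spectrin minus force. Truncated controls usually read shorter, but they can read longer than a working sensor, so the reversal alone shows neither compression nor failure.

The cause is uncertain. One candidate is extra intermolecular FRET in the full-length protein, which packs into the axonal lattice while the truncation may not. Matching brightness doesn't match local packing, so check whether they localise alike. Alternatively, truncation may change the module's orientation or surroundings, and so its unloaded lifetime, or allow unintended attachments.

To distinguish these, coexpress full-length donor-only and acceptor-only spectrin at levels comparable to the sensor, and compare with full-length donor-only alone. Shortening shows intermolecular FRET, though the mixture underestimates it because only half the molecules carry acceptors. Diluting the sensor with untagged spectrin should then lengthen its lifetime. If neither test shows anything, compare donor-only versions of both constructs. A difference there implicates the donor's environment, while none leaves module geometry or stray attachments as the likely cause.

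Meanwhile, stop normalising to the truncation and report paired lifetimes before and after cutting, with worms as replicates. A better reference is full-length spectrin with the module at a terminus, provided it joins the lattice normally, reads shorter than the sensor and stays steady between regions.

The 60 ps drop is in the right direction for unloading, but injury can also change packing and pH. Cut axons expressing that terminal control and donor-only too. If both stay flat, you have good evidence of resting tension without needing an absolute zero.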